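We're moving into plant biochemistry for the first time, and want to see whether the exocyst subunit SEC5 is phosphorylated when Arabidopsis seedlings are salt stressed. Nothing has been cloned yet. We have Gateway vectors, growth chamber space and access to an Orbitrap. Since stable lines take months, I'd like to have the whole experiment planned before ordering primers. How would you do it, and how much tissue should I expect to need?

I'd immunoprecipitate SEC5 from stable lines, both through a GFP-tagged exocyst partner and through its own tag, and compare phosphopeptides on the Orbitrap. Budget 3 to 5 g of seedlings per sample, or 30 to 45 g per line for three conditions in triplicate, and adjust after a pilot.

1. Check PhosPhAt for known sites on both paralogs, SEC5A and SEC5B. Start with SEC5A unless those data favor SEC5B.

2. Clone the genomic sequence with about 2 kb of promoter and no stop codon into a promoterless C-terminal GFP vector. Make a UBQ10-driven version as insurance against low expression. Clone SEC6 or SEC8 the same way for separate lines that leave SEC5 untagged, since a tag can suppress a protein's modification even when the fusion is functional.

3. Check expression in Nicotiana benthamiana, then dip Arabidopsis. Allow four to six months for usable lines, and order the matching mutants now for complementation tests.

4. Grow seedlings for 10 days in liquid half-strength MS. Compare 150 mM NaCl for 10 and 30 minutes with a mock treatment, then blot dry and freeze immediately.

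5. Extract with 0.5% NP-40 plus protease and phosphatase inhibitors, and capture on GFP nanobody beads, including an untagged control.

6. Digest and enrich phosphopeptides, keeping 10% unenriched to normalize for SEC5 abundance. SEC5 may tolerate its tag, so pilot both baits, and rely on SEC5-GFP only if its normalized phosphorylation matches the untagged protein's.

While the lines grow, try phosphopeptide enrichment from about 1 g of wild-type seedlings per sample, targeting any known SEC5 phosphopeptides. That could answer the question without cloning, though a negative would be inconclusive. Adding 300 mM mannitol as a comparison separates salt from osmotic effects.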